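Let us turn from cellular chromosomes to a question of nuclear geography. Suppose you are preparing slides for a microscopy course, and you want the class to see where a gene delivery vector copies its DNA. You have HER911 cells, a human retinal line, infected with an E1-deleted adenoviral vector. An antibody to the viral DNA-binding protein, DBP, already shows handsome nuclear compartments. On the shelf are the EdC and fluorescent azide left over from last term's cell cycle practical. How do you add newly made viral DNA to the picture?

Use 5-vinyl-2′-deoxyuridine, called VdU, and detect it with acridine orange–6-methyl-tetrazine, called AO-6MT. Leave the EdC on the shelf. In HER911 cells, as in HEK293, the vector replicates, yet EdC leaves its DNA close to background. The cellular kinases may be too selective to activate that analog, although this is unproven. Whatever the reason, no amount of work on the copper reaction will reveal a label that never went in.

So give 50 µM VdU between hours 16 and 20 of infection. Fix for 15 minutes in 3% paraformaldehyde, quench for 10 in 25 mM ammonium chloride, and permeabilize for 5 in 0.5% Triton X-100. Stain DBP in far-red, then apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

Could you borrow an ordinary tetrazine dye? Expect a blank slide if you do. The acridine orange slips between the bases, and that greatly speeds the reaction.

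Before class, check that the signal sits on DBP and is brighter than in infected cells given the probe without VdU.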